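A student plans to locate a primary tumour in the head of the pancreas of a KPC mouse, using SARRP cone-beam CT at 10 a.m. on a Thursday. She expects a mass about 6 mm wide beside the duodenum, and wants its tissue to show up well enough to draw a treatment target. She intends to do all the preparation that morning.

Inject Fenestra LC intravenously at about 10 a.m. on Wednesday, trying the supplier's dose first. The questions below explain this change of plan.

Question 1. Why would 9 a.m. on Thursday be too late?

Although this liver agent accumulates in spontaneous pancreatic tumours, an hour's wait reveals vessels and leaves the tumour ill defined. She might wrongly conclude that the agent is useless. After 24 hours, the mass is bright in patches.

Question 2. Could she skip the injection and collect more projections?

No, because unenhanced tumour still merges with the organs around it. Intraperitoneal iohexol is a sound same-day way to outline its borders, given prior ultrasound to identify the mass, but she wants to enhance the tumour tissue itself.

Question 3. Suppose one side of the mass looks as bright as liver and the other as dull as kidney. What should she contour?

Tumour tissue spans that range, so selecting by brightness could miss part of it. She should exclude liver and spleen by shape and position, then contour both sides as one target.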